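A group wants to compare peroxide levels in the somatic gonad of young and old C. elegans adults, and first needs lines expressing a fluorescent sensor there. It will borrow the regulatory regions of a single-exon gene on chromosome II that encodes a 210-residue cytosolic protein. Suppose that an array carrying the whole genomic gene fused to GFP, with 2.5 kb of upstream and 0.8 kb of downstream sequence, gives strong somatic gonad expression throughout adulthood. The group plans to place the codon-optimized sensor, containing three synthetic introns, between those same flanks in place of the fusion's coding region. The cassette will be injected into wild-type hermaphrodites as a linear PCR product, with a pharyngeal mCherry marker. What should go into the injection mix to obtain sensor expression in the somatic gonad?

The usual mix contains the cassette, the marker and ordinary carrier DNA, and it produces a repetitive extrachromosomal array. Such arrays are strongly silenced in the germline, which might suggest using a dilute cassette with complex genomic carrier. The target here, however, is the somatic gonad, whose cells are not subject to germline silencing. An array with these same flanks also already expresses there throughout adulthood, which argues against a prohibitive loss with age.

Replacing a whole gene with a foreign coding region assumes that the necessary regulatory information lies in the flanks. If an intron held an essential enhancer, the sensor could stay dark unless that DNA were supplied too. This gene has a single exon, so there is no intronic enhancer to lose. An element within the coding sequence remains possible, but nothing points to one, and it does not justify adding the genomic gene to the mix.

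The swap retains both flanks, and with them the promoter and the signals for processing the transcript's end. Codon optimization and three synthetic introns favor expression of the foreign sequence. The borrowed protein is cytosolic, so the original pattern is unlikely to reflect secretion elsewhere followed by uptake into the gonad. Nor is the linear format an obstacle, since PCR products readily join coinjected DNA in arrays without shared homology. The pharyngeal marker lies well away from the tissue to be imaged.

A standard mix is therefore appropriate: about 20 ng/µl purified sensor cassette, 2.5 ng/µl pharyngeal mCherry marker and 77.5 ng/µl neutral carrier, such as DNA ladder or empty plasmid, giving 20 + 2.5 + 77.5 = 100 ng/µl in injection buffer. Nothing further is needed, and transmitting lines are very likely to express the sensor in the somatic gonad of both young and old adults.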